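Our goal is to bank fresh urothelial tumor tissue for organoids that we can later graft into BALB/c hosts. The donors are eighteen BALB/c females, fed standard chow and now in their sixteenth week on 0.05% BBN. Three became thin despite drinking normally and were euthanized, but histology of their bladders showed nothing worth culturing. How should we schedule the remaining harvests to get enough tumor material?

Most people would wait longer for bladder masses, but that risks losing the donors. In these females, wasting most likely reflects invasive carcinoma of the renal pelvis or ureter, which is several times commoner than bladder cancer on this regimen.

Harvest around week 17, or sooner for declining mice, and keep the chow unchanged because diet can redirect the disease. Take both kidneys, both complete ureters and the bladder. Culture each site separately, keeping matched tissue for histology even if it looks normal. Evidence for this pattern is limited, so verify each culture's source before labeling it.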